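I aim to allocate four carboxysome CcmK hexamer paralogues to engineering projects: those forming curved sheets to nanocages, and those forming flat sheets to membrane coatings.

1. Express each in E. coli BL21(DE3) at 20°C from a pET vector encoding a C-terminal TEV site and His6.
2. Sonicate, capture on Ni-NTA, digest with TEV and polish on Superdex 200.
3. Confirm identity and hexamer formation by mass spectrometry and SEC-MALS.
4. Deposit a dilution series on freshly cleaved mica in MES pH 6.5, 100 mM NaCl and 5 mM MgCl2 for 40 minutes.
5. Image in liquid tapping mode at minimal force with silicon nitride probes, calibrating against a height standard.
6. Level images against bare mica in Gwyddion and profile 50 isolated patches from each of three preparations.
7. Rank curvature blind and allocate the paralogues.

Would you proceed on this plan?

Let's follow one hexamer from the column to the image and ask what determines the shape we measure. A C-terminal His tag could alter assembly, but we cleave it and check the product by mass spectrometry. TEV leaves a short remnant, which is acceptable if we engineer with the same construct. SEC-MALS confirms the starting hexamers, while gentle imaging in liquid limits tip compression and avoids drying. Levelling against bare mica also avoids subtracting real curvature from the patches.

The difficult step is deposition. Mica is a rigid, charged plane, and CcmK hexamers have two chemically different faces. The surface can concentrate them, select one orientation and template their growth. Adhesion summed over many hexamers may outweigh a slight preference for tilted contacts, so a paralogue that curves in solution could lie flat. Conversely, a dome could reflect a patch buckling or lifting where it binds poorly.

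Would we at least preserve the ranking? Only if the surface affected all four similarly, and paralogues can differ in surface charge and their response to magnesium at pH 6.5. We might therefore be ranking adhesion as much as curvature. The dilution series and isolated patches reduce crowding effects, but every patch still sits on the same substrate, so agreement across preparations cannot resolve this.

That matters because a nanocage must curve without any support. Flatness on mica is somewhat more relevant to a coating, but we could still send our best cage candidate to the wrong project simply because it sticks most strongly.

I would proceed with one addition before allocation. We should assemble each paralogue in solution, in the same buffer at concentrations high enough for assembly, and examine it by cryo-electron microscopy in unsupported ice, using tilted views to establish shape. Where the methods disagree, the solution result should govern cage selection. I am fairly confident that mica alone risks misallocating the proteins, although we cannot predict which ones would be affected.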